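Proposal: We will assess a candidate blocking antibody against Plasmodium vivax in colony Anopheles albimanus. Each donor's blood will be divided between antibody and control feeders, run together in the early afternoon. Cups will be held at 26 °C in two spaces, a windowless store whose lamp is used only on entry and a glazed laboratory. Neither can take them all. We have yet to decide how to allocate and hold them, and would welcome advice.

Review: Donors vary greatly in infectiousness, but splitting each sample already controls for that.

The open issue is that one comparison must be spread over two environments. If allocation follows treatment, any environmental influence on the outcome is counted as efficacy. Equal timing and equal intake don't exclude such an influence.

Your spaces differ in light. Controls in the store might develop more oocysts and flatter the antibody, while the reverse allocation might conceal real blocking.

This is a suspicion for your species pair. It rests on An. coluzzii with P. falciparum, where darkness from a few hours before feeding until next morning raises prevalence and intensity, even at one feeding hour and with similar meals. The cause hasn't been identified.

I would put antibody and control cups from every donor in both spaces. Enclose them identically for three hours before feeding, use foil during the meal, and keep them in opaque containers for about 18 hours, monitoring temperature and humidity inside. Afterwards, give both spaces a timed 12:12 cycle.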